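Resin cleanup and targeted amplification are meant to enrich avian reovirus for genome sequencing. They serve a culture-adapted control well, possibly because its titer is high, but leave field isolates dominated by host reads. Sequencing depth must therefore be planned from the actual isolates.

Any convenient reference can mislead in this way, by lending the real samples an advantage that only it has.

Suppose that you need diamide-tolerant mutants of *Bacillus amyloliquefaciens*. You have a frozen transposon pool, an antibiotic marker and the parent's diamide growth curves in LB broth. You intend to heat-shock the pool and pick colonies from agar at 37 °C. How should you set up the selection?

Your growth curves are the convenient reference. Their advantage is probably that crowded cells destroy diamide together, so a dose read from them may suppress every mutant on a plate.

For heat-shocked *B. subtilis* libraries, agar needs about 200 µM where broth takes 2 mM. Satellites grow at 100 µM, and no colonies form within 40 hours at 400 µM. Check for a similarly low, narrow window in your species.

1. Pour fresh plates with no diamide and with 0.025, 0.05, 0.1, 0.15 and 0.2 times the growth-delaying dose.
2. Use the screen's heat shock, antibiotic and inoculum.
3. Go lower if only controls grow, or higher if satellites appear throughout.
4. Screen at the dose giving discrete, satellite-free colonies at 40 hours.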